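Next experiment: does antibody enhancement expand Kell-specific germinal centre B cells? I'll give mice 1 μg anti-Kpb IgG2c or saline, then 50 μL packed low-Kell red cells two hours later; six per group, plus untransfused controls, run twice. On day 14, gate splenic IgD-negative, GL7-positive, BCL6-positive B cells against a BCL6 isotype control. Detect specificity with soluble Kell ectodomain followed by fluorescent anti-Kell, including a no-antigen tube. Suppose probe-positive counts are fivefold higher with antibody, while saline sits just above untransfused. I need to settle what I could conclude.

The probe has to stay bound through washing and secondary staining, so it will miss some low-affinity cells. Could that create the difference? Saline mice would need a similarly large Kell response that was mostly invisible. Both groups share the probe and harvest day, and by day 14 germinal centre cells have had roughly a week of affinity selection. Enhancement might improve affinity somewhat too, but a weak response to low-density antigen alone is a much simpler explanation for the saline result. Missed cells mainly make the absolute counts underestimates.

The untransfused mice and no-antigen tube define background, and the BCL6 gate keeps the count to germinal centre cells. I'll report cells per spleen, with each mouse as a replicate. Since saline is close to background, the exact fold change will be imprecise, and I won't call that group unresponsive.

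If both runs agree, I can conclude that anti-Kpb IgG2c expands the Kell-binding germinal centre B cell population at day 14, whereas low-Kell cells alone elicit little detectable response.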